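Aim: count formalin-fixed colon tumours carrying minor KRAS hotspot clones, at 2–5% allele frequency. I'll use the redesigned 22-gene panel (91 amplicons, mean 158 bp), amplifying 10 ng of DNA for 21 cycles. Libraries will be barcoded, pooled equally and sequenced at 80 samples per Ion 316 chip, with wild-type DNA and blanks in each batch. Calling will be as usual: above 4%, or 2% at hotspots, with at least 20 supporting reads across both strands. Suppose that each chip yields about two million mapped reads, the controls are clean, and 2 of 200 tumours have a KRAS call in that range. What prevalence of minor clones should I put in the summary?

If 1% turned out to be wrong despite clean controls, where would I look? Wild-type DNA and blanks reveal false positives, but cannot reveal missed clones, so I would check depth. Two million reads divided among 80 samples and 91 amplicons gives about 275 reads per amplicon. A 2–5% clone then supplies only about 5–14 reads, while calling requires 20. My effective threshold is about 7%.

Could uneven coverage rescue this? Reaching 20 reads takes 400-fold depth at 5% and 1,000-fold at 2%, and even those depths catch only about half. KRAS would need to be several times overrepresented throughout, which I cannot assume. The two calls must come from unusually deep coverage, and could themselves be formalin damage, which can mimic common KRAS transitions.

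I would not report a prevalence, because most clones in this range would be missed and the true figure could be well above 1%. I would write that two candidates were found among 200 tumours at inadequate depth. To measure prevalence, I would aim for at least 2,000 reads at each KRAS hotspot, roughly ten samples per chip, include 2% and 5% fixed positive controls, and confirm calls by digital PCR.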